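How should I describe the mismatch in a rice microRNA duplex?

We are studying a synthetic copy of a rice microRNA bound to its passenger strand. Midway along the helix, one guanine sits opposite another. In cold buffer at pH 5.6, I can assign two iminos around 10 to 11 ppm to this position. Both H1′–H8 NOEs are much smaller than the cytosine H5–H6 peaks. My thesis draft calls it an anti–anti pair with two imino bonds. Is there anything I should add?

Opposed guanines in a helix often take turns being syn, and that exchange can broaden the normally intense syn H1′–H8 peak until it looks anti. Your iminos do not establish two bonds either, since an exposed imino can survive in cold, acidic buffer.

Rewrite the draft around a provisional Hoogsteen pair with two interconverting orientations. In each, the anti base donates its imino to the syn base's O6 and its amino to N7, leaving the syn imino facing solvent. Unequal flanking pairs may favor one orientation.

To test this, order one strand with N1-methylguanosine at the mismatch. It cannot donate an imino bond, so it settles into the syn role. Run an aromatic carbon–proton HSQC and look for its C8 about 4 ppm downfield of the helical anti guanines. Its H1′–H8 NOE should now approach cytosine H5–H6 in strength.

Finally, overlay the imino spectra. The syn signal should disappear while the rest stay nearly in place. Widespread changes suggest the methyl imposed a different structure. This comparison matters because the trapping evidence covers only a few short duplexes.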